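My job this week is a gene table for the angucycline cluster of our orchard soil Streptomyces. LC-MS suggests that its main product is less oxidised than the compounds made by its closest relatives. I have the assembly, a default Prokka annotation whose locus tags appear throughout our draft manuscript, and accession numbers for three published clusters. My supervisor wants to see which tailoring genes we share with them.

The choice that matters most is the input file. The Prokka GenBank file would preserve our tags, but Prokka predicts RNAs first and drops coding sequences that overlap them. A single dubious tRNA on the other strand could erase an oxygenase, and with our chemistry I would be very ready to believe that absence. Asking antiSMASH for gene finding would change nothing, as it leaves annotated records alone.

First, I will run the plain nucleotide assembly, so that Prodigal calls genes without that filter:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir orchard_out orchard.fasta`

Second, I will fetch the DNA of the three published clusters, plus any good KnownClusterBlast matches, and process it identically. Deposited annotations can have the same hole. Their curated gene names and functions stay in my table.

Third, I will assign equivalent genes from protein similarity and gene order. Our manuscript's tags go on afterwards, matched by coordinates and strand, with a flag on anything that only one method calls.

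Fourth, I will search for every seemingly missing protein with tblastn and examine the DNA between its expected neighbours. If there is room for a gene but only a tRNA is marked, I will look for an exclusion in the Prokka log or rerun with `--cdsrnaolap`.

Fifth, I will judge any clashes. A complete reading frame with close homologues at the same position favours the gene. I will doubt the tRNA if it sits antisense inside that frame, has mismatched stems, and has more canonical counterparts elsewhere in the genome.

Finally, each gene gets one score: present, present with an annotation conflict, disrupted, absent, or unresolved if the sequence ends too early.

The evidence shows that this loss can happen, but gives no frequency, so our annotation may prove fine. If an oxygenase does reappear, I can report its reading frame, while its activity will still need testing.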